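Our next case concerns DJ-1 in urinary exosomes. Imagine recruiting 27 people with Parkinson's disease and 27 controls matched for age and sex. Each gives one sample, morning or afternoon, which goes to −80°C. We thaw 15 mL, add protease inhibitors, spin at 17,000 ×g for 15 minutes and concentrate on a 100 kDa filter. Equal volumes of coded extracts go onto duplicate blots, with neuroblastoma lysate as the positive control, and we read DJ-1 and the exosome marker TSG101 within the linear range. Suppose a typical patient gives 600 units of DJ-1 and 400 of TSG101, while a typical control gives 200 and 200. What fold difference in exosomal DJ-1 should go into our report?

I see a threefold difference in raw DJ-1, but equal volumes of extract need not contain equal amounts of exosomes. The patient also has twice the TSG101, so I get 600/400 = 1.5 for the patient and 200/200 = 1.0 for the control. Before using those ratios, I want to check whether anything would move DJ-1 independently of the marker.

Collection time is my first thought, since morning urine can be roughly two or three times as concentrated as afternoon urine. That rivals the raw difference, but water content changes both proteins together and cancels in the ratio, given that both bands are in the linear range. To create the remaining 50%, vesicle composition would have to shift by about that much during the day, with the groups sampled at almost entirely different times. Nothing here suggests either.

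Next I wonder whether free DJ-1, including any released from shed cells on freezing, could pass for exosomal protein. The DJ-1 dimer is only about 40 kDa and should largely cross a 100 kDa membrane. Reducing 15 mL to roughly 0.2 mL concentrates vesicles about 75-fold while keeping only 1 to 2% of a freely passing protein. Fouling would raise that somewhat, but the free pool would still need to be several times the vesicular pool to matter, and both groups get the same handling. Finally, uromodulin in thawed urine can drag a sizeable share of vesicles into the 17,000 ×g pellet, but those take both proteins with them, which mainly costs yield.

I would report about 1.5-fold higher exosomal DJ-1 in patients, normalised to TSG101, calculating the ratio for each donor before comparing groups. The raw threefold difference combines that enrichment with twice as much recovered exosome marker.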